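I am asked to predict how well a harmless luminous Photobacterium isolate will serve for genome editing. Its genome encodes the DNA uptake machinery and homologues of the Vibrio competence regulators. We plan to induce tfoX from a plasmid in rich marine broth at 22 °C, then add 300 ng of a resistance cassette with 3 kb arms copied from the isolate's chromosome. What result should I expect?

Most people would ask whether there is enough homology for recombination, but long arms from the same strain take care of that.

I am more struck that we drive one control point and trust a comfortable culture to provide the rest. Where a behaviour needs several influences at once, simplified conditions can conceal it. A protein variant may look as heat-stable as normal until a crowding polymer is added, probably because dilute buffer does little to encourage it to clump.

Our equivalent of plain buffer is tfoX by itself. In Vibrio, uptake genes also need QstR, often made in response to quorum signals. If this relative is wired similarly and makes little, I would see few colonies and underestimate its promise. I can't forecast a frequency, or assume that the wiring carries across genera.

My answer will be that a low count would be provisional, and that co-expressing qstR should precede any nuclease deletion. I will build an inducible tfoX-qstR operon and compare it with tfoX and empty vector at equal donor amounts, including a strong Vibrio transformer as a control. Weak Vibrio strains can gain over 100-fold, probably through relief of a QstR shortage. I would expect little improvement from an already high frequency or from zero, but with rare confirmed transformants I will withhold judgement until both regulators have been tried together.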